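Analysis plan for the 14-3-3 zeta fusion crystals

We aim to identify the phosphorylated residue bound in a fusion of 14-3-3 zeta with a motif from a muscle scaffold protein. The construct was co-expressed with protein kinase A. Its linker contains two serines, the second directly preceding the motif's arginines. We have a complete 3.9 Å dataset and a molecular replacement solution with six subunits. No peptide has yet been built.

Because a phosphorylated linker serine might bind backwards, copying a consensus complex could misassign the site. In peptide-free maps, we will trace and count residues to each phosphate from nearby conserved C-terminal tryptophans, including symmetry mates, allowing at most 3.5 Å per residue. A continuous path too short for the intended serine will implicate the linker. Feasible candidates will be refined identically in both directions for each groove and compared against omit density, with ties reported as ambiguous. Since evidence for reversal is slight, we will check using a linker without serine or threonine.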